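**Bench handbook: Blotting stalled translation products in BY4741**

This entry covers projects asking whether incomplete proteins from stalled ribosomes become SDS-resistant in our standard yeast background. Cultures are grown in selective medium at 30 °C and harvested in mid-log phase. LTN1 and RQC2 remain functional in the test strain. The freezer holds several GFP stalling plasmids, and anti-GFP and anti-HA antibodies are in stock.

1. Choose HA-tagged Protein A ZZ as the carrier, because it stays abundant without lysines. Lysine removal favours alanine-threonine (CAT) tailing over degradation, but cannot guarantee aggregates. Lysine-free GFP accumulates poorly and, stalled at rare arginine codons, yields none detectable in plain extracts.
2. Replace all lysines, including any in the tag and junctions, using yeast-preferred arginine codons to avoid extra stalls.
3. Append a hammerhead ribozyme and in-frame GFP without an intervening stop. Cleavage stalls ribosomes and leaves no poly(A) to encode lysines. Pilot any changes, as each element's contribution is unproven.
4. Build versions with and without lysines, each with and without a stop before the ribozyme. Compare the stop controls first, because a much weaker lysine-free band warns of an unsuitable carrier.
5. Clear at about 1,000 g for five minutes, since 16,000 g pellets aggregates. Boil in SDS and blot everything, including the stack, for HA.
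6. Score the smear just above the monomer separately from the much slower aggregate smear, because tailing alone proves no aggregation. Confirm that deleting RQC2 removes both.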